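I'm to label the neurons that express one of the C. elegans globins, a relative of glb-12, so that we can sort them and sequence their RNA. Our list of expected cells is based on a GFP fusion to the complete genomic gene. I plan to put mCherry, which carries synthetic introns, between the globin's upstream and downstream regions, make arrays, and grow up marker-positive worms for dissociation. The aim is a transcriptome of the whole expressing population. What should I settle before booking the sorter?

A rushed sort could give me the transcriptome of only some of these neurons, which I would then report as the whole population. I might even have no red cells to collect, despite a perfectly good injection marker.

The cell list rests on a reporter with native introns, and my design removes them. With glb-12, that removal costs the flanks their somatic gonad expression, and co-injecting the introns as separate fragments brings it back. If those introns work by carrying enhancers into the array, my globin's introns might do something similar. Still, this is another gene in another tissue, and its flanks could be sufficient. I can't tell in advance whether mCherry's synthetic introns would cover any need, so the construct gets checked regardless.

First, I'll go through the genomic fusion's map and write down the neurons I should see.

Second, I'll amplify all the native introns from genomic DNA as short products, having no grounds to favour any one. Closely spaced introns can share a product.

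Third, I'll make the mCherry construct as a linear PCR product and use 50 ng/µL, borrowing the amount used for sensors. The fragments go in at 2–6 ng/µL. If there are three, 2 ng/µL each puts both the individual amounts and their sum within that range.

Fourth, I'll inject a parallel mix without fragments, topped up with filler to the same total DNA. From each mix I'll keep three independent lines and identify the red neurons in about ten animals per line.

Should both mixes give the full pattern, I'll use the simpler one. Should only the supplemented mix do so, I'll use that, and if neither does, I'll try mCherry in the complete genomic gene. I'll book the sorter once I have a line that matches the cell list.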